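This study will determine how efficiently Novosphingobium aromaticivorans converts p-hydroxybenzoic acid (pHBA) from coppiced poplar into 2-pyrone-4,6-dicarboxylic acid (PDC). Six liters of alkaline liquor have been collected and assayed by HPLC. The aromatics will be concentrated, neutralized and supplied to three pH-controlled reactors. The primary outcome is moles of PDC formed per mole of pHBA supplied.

Yield will be interpreted alongside the feed's molar ratio of ammonium to pHBA, R. Conventional extraction at pH 2 followed by evaporation can push R to around 4, apparently because other acids also consume base. The resulting inhibition can cut yield by more than half, outweighing any additional aromatic substrate.

The liquor will therefore be adjusted to pH 5.5 and extracted twice with equal volumes of ethyl acetate, with recovery confirmed by assay. Each 1.6 L of extract will be back-extracted with about twenty 200 mL portions of plain water, maintaining at least 500 mL of solvent. The pooled water will be concentrated to 75 mM pHBA and neutralized with a recorded amount of ammonium hydroxide.

Batches with R well above 1 will be repurified. Projected ammonium, calculated as R × total pHBA concentration plus net additions from pH control, must remain below roughly 100 mM. Medium containing 45 mM pHBA and 50 mM glucose will be added stepwise, holding reactor pHBA below 20 mM.

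Because organic inhibitors may also contribute, accumulating pHBA or protocatechuate will be flagged as stress even when R is acceptable.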